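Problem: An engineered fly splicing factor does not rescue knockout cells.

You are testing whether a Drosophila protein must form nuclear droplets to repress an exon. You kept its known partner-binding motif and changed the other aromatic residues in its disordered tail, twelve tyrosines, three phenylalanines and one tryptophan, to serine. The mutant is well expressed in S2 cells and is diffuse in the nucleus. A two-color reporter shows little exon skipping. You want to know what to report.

Reporting that repression requires droplets could credit condensation with the work of a single lost side chain. Aromatics outside known motifs can have other jobs. In TDP43, keeping the conserved helix does not protect splicing, because two flanking tryptophans support exon skipping although droplets form without them. Changing only its phenylalanines to serine blocks condensation and largely spares splicing.

Remedy: Find the smallest sufficient substitution, which must be established afresh for your protein.

1. Change only the tyrosines, your most abundant type, to serine. Widen the substitution only if droplets persist.
2. Mutate the phenylalanines and the tryptophan in separate constructs. Droplets without activity suggest another role for those residues.
3. Compare condensation at matched nuclear concentrations, then with purified full-length protein, with and without RNA.
4. Plot each cell's skipping signal divided by its constitutive signal against protein abundance. Include wild type, a tail deletion and an RNA-binding deletion.
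5. Check endogenous exons at near-native expression.

One active, noncondensing variant argues against a requirement, whatever the broader mutant does.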